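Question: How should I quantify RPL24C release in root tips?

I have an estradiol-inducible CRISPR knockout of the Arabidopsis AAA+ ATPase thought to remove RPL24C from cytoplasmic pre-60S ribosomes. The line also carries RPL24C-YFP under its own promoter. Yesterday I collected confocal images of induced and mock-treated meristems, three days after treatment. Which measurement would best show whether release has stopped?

Best answer: Cytosolic fluorescence adds free and particle-bound protein together, so the bound pool can grow while the total shrinks. Arabidopsis RPL24C-YFP starts strongly cytosolic and dims there when release fails, opposite to its yeast and human counterparts. Your images could therefore hide a block.

Switch to YFP-NOG1-1, a normally nucleolar factor expected to leave the particle only after RPL24C. Image both groups on day three with identical settings, and look for increased mean cytosolic intensity after subtracting background. Then confirm RPL24C retention by mass spectrometry of cytosolic 60S fractions.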